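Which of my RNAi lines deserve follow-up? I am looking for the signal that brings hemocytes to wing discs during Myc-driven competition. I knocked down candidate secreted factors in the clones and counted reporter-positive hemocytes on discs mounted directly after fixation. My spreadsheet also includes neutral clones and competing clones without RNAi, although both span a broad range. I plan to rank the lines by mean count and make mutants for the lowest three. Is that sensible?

Best answer: Hold off on the mutants. You cannot rank loss of recruitment until your two reference groups separate. Directly mounted discs carry a large, erratic load of weakly attached hemocytes, so your lowest lines may simply have picked up fewer by chance.

Fix new discs from both reference groups and sample them across zero to five washes, each lasting 10 minutes in PBS with 0.1% Tween-20 with gentle rotation. On a plot of count against washes, find where neutral discs become consistently sparse while competing discs still retain cells. Three or four washes often does it. The neutral discs' heavier losses create the contrast your screen depends on. Do not scrub harder for a cleaner background, because stripped discs would make every line resemble a hit. This has not worked uniformly across labs, so proceed only if your references separate.

Then repeat the knockdowns with constant wash number, timing and agitation, including both references in every batch. Follow up lines that reproducibly approach the neutral level. These reduce wash-resistant hemocytes, which could reflect weaker attraction, weaker attachment or reduced competition itself.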